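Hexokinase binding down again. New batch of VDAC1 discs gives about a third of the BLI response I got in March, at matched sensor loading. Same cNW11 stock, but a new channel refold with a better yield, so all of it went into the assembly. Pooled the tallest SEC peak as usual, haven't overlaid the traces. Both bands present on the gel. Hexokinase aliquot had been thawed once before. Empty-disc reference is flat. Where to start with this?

My best bet is that I pooled two-channel discs. Using all of the new refold raised the VDAC1 to scaffold ratio unless I scaled everything else. First job is to overlay the SEC trace with March and recalculate that ratio, since the tallest peak may now be a different species.

1. The discs may be overcrowded. A later peak and more VDAC1 per cNW11 on the gel would fit. Doubles can elute after singles here, probably because the second barrel displaces lipid inside the fixed belt and makes the disc more compact. I'll check by calibrated densitometry with empties removed (copies per disc are twice the VDAC1 to scaffold molar ratio) or by cryo-EM classes, since mass photometry may not separate them. Whether doubles bind less needs testing, so if I still have the other fractions, I'll try those directly, especially the earlier disc peak. The fix is to reassemble at the March ratio, or at roughly eight to ten scaffolds per channel with the empties removed, and pool at the March elution volume.

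2. The extra protein may be poorly folded. Both bands being present says nothing about that. I'll check any leftover refold by SEC in detergent and by CD or tryptophan fluorescence, ideally against March material. If it looks worse, I'll spin hard, repurify by cation exchange and SEC, or repeat the refold at the old concentration.

3. The hexokinase may have suffered. One earlier thaw is less likely to cost two thirds of the signal, but a fresh aliquot is the cheapest test. Normal activity wouldn't clear it, because clipping its N-terminus can abolish binding while sparing catalysis.

One BLI run should separate discs from analyte: new discs and any surviving March discs, each against fresh and previously thawed hexokinase. A concentration series will help too, as a lower plateau with similar affinity suggests fewer competent channels. The flat reference only rules out background binding, and matched loading only matches total material, so extra empties could also dilute the response.

If the traces match and fresh hexokinase doesn't rescue it, I'll repeat the March refold and assembly at small scale with fresh lipid, testing individual fractions before pooling. I should also freeze reference aliquots from the next good batch.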